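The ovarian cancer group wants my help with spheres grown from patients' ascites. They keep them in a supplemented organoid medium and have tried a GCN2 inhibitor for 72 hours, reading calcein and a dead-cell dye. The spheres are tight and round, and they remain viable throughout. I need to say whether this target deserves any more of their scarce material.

The usual next move would be a higher dose or a leaner medium. Neither removes Y-27632, which I suspect is among their supplements. In colon spheres, this ROCK inhibitor can wipe out the core death that GCN2 inhibition produces within three days, even though rich medium otherwise permits that death. Tight spheres create their own shortages.

That knowledge rests on little evidence, and findings across labs are mixed, so ovarian material needs its own test. Once I have confirmed the ingredient, I will wash established spheres and cross drug versus vehicle with Y-27632 present versus absent. I will make sure withdrawal neither harms nor loosens them. At 72 hours I will measure core and rim dead-cell fluorescence as integrated density − (area × mean background). If drug exceeds its own vehicle only after withdrawal, the supplement was hiding a response.

TP53 matters especially here: high-grade serous tumours nearly always carry mutations, and killing appears to require working p53. I will include responsive wild-type colon spheroids. Suppression of starvation-induced ATF4 will be my drug activity check. Low glutamine would be merely exploratory, given conflicting reports of death and protection.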